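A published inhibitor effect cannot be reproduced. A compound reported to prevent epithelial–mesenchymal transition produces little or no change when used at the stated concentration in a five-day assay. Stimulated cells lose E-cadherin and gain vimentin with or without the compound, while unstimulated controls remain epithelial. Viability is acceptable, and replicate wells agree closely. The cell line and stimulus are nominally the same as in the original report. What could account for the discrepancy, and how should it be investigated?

The likeliest explanation is that the compound isn't inhibiting its target for the full five days. First measure a direct target readout, such as phospho-SMAD2 for a TGF-β receptor inhibitor, about an hour after stimulation and again just before feeding. The pattern helps separate four causes.

1. If inhibition appears early and then fades, suspect drug loss or dilution at feeding. Renew the compound every 24 to 48 hours.
2. If inhibition is absent from the start, suspect the stock or dosing. Check the calculation and solubility, try a fresh lot, and pretreat for an hour at 0.1 to 10 times the published concentration, watching viability.
3. If inhibition is partial, your stimulus may be stronger or your serum may bind more drug. Match the original serum level and cell density, and use the lowest stimulus dose that reliably induces transition.
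4. If inhibition persists but transition proceeds, your cells may use another pathway, or the published effect may have been off target. Try authenticated, mycoplasma-free, early-passage cells and an unrelated inhibitor of the same target.

If the target only becomes active later in the assay, dosing at the start may miss it, so also try giving the first dose on day 1 or 2.

Include a known blocker, such as 10 µM SB431542 for TGF-β, to show that the assay can detect prevention. If that works and the compound still fails, ask the authors for their exact schedule, cells and compound. Failure with those materials is worth reporting.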